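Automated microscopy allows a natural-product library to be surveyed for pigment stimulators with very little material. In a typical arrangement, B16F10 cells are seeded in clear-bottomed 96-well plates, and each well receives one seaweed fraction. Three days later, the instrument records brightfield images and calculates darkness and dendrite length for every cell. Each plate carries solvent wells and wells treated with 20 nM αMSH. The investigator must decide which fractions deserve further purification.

The customary rule is to accept any plate whose positive control darkens and discard the fractions that resemble solvent. This rule can discard substances that strengthen an existing signal. Keratinocytes provide melanocytes with αMSH in skin, but on this plate only the control wells receive it. Their success says nothing about whether the other wells could reveal an amplifier.

The remedy is to prime the cells with an amount of αMSH too small to act by itself.

1. Establish the dose, on which everything else depends. Test 0.02 to 20 nM in the imaging plates, expecting a value near 0.2 nM. Keep the highest concentration at which pigment, tyrosinase activity and the Mitf, Tyr and Tyrp1 transcripts remain basal. A strong dose may conceal amplification.
2. Lay out solvent, priming-only and 20 nM controls, followed by non-toxic doses of each fraction with and without priming. Keep solvent constant. Where space is short, run the primed series first.
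3. Apply fractions and hormone simultaneously in medium without phenol red, and image at 72 hours. Reduce the priming dose if it darkens cells unaided.
4. Compare primed fractions with priming-only wells, and unprimed fractions with solvent.
5. Extract RNA from parallel wells at 72 hours and calculate 2^(−ΔΔCt) using the same pairings. Assess dependence on priming from the fraction-by-αMSH interaction in a two-way ANOVA on ΔCt. The positive control should raise Mitf and Tyr, but need not raise Tyrp1.
6. Verify dose-responsive hits in primed cells by L-DOPA oxidation at 475 nm and by cellular and secreted melanin at 405 nm. Subtract fraction blanks and divide by protein content.

Fractions active only in primed wells are termed potentiators. Negatives tested without priming remain unresolved, particularly if the cells became more dendritic. The evidence for priming dependence is narrow and concerns transcripts, so the paired wells must establish whether it extends to images. Activity in human skin requires separate testing.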